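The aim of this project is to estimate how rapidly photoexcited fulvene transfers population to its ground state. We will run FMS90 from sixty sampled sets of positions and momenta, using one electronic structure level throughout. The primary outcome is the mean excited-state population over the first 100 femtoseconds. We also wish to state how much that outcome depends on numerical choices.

The primary analysis will use omax = 0.5. We will not seek convergence by increasing it, because it serves as both a floor on parent-child overlap at spawning and a ceiling on the back-propagated child's overlap with existing functions. Settings around 0.1 or 0.9 can suppress needed spawns. Any slower decay there will be considered a probable artifact and excluded from uncertainty estimates, regardless of norm and energy conservation.

Because csthresh may dominate the sensitivity, it will be fixed beforehand at the onset of coupling peaks seen in low-threshold pilots, then lowered to check convergence. We will use poptospawn = 0.01, standard optimized widths, and default time step, regularization and screening settings.

Support for the omax range is limited, so all sixty starting points will be repeated at 0.4 and 0.6. Discrepancies will prompt an audit of accepted spawns and of rejections under each criterion. Agreement will be described as numerical stability only, with accuracy assessed against exact dynamics on a reduced model if feasible.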